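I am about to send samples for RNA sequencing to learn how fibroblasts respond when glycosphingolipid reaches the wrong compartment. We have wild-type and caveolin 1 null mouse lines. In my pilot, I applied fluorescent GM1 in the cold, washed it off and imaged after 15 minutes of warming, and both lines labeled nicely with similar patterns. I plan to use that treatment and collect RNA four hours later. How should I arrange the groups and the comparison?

First make sure the sequenced cells actually missort the lipid. Your pilot gives no sign of that. Caveolae are a slow, minor route whose loss shows under sustained excess, and waiting four hours after a cold pulse delivers nothing more.

Repeat the pilot with 5 µM albumin-complexed BODIPY-GM1 present for 3 hours at 37 °C, followed by washing and a 1-hour chase. Stain with 20 nM LysoTracker Deep Red toward the end and measure the share of each live cell's probe in lysosomes. Null cells should have a higher share, while briefly labeled cells should still match. Labs disagree about this phenotype, so see it in several of your clones before paying for libraries.

For sequencing, treat both genotypes with either 5 µM unlabeled GM1 plus 0.2% albumin or albumin alone for 3 hours, then chase. Confirm inclusions in sister dishes with 0.5 µM Nile red or electron microscopy. On log expression, test the interaction: (loaded null − vehicle null) − (loaded wild type − vehicle wild type). Any hits describe lipid overload in culture, and may not apply at normal loads.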